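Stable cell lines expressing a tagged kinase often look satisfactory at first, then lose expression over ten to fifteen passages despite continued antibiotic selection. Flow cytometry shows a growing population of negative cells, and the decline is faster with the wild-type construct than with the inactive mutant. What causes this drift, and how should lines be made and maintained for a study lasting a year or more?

The likeliest cause is selection against kinase activity: cells that silence or lose the construct outgrow the rest, hence the faster decline with wild type. Promoter silencing probably adds to this, and antibiotic cannot prevent it when resistance is expressed separately.

For a year's study, I'd make doxycycline-inducible lines and keep them uninduced between experiments.

- Integrate all constructs at one site, using Flp-In T-REx or AAVS1 targeting. Inducible lentiviral or piggyBac pools are good alternatives when targeting is impractical.
- Use tetracycline-free serum, and titrate doxycycline from about 1 to 1,000 ng/mL for 24 hours to find near-endogenous expression.
- Freeze early master and working banks from two or three independent lines, and thaw afresh every six to eight passages.
- Check induction by flow after thawing and before key experiments, with a preset cutoff such as 90% positive. Compare wild type and mutant at matched passages.

If expression must be continuous, use a moderate promoter such as PGK and link resistance downstream of the kinase through an IRES or 2A peptide. Tagging the endogenous gene is better still when native levels suffice.

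Sorting the existing lines will buy a few passages while you rebuild, but the negative cells will return.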